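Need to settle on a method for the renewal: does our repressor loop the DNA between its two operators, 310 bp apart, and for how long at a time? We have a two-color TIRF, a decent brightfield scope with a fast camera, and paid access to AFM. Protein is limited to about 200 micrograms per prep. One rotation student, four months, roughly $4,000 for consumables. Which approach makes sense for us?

Use tethered particle motion on the brightfield scope. It gives both looping and lifetimes, needs little protein and no dyes, and fits your student and budget.

Make a roughly 900 bp PCR product with biotin and digoxigenin ends, and tether streptavidin beads of about 300 nm to antidigoxigenin-coated glass. Record at 50 Hz for 30 to 60 minutes, titrating repressor from picomolar to 100 nM, since excess fills both operators separately and suppresses loops. Include no-protein and single-operator controls, keep only symmetrically moving beads, and aim for 50 tethers per condition. Lac repressor makes a good positive control.

You'll resolve loops lasting a few seconds or longer. If they're briefer, move to TIRF FRET with dyes beside the operators. AFM gives no lifetimes, but one session could provide a picture for the renewal.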